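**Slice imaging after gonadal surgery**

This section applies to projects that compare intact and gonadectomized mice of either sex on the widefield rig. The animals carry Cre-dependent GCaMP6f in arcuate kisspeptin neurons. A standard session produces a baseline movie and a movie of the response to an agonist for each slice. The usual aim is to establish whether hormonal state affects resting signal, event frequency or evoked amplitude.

A quick comparison at control settings can understate responses after gonadectomy. That tissue may start severalfold brighter, without evident extra indicator or more frequent events, and then saturate the camera when stimulated.

1. **Always pilot both groups with the strongest stimulus.** Resting images cannot show whether peaks will fit, and evidence on the size of the difference is thin.
2. **Measure resting brightness first at a common, nonsaturating setting.** This makes background-subtracted, event-free values comparable. Nest cells within slices and mice, because they are not independent.
3. **Match baseline histograms by illumination if one setting cannot capture both groups' events.** Fix gain and exposure. Start with the 90th percentile below about 30% of range to leave headroom.
4. **Log settings and measured power.** Matching conceals brightness differences, which (fluorescence − camera offset)/(power × exposure) approximates.
5. **Report (F − F0)/F0 with noise-scaled thresholds.** Noise varies among cells. Treat amplitudes carefully, because higher resting fluorescence, F0, reduces the ratio.
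6. **Inspect peaks, adjusted baselines and bleaching.** Clipping or unequal recording conditions can distort a hormone effect.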